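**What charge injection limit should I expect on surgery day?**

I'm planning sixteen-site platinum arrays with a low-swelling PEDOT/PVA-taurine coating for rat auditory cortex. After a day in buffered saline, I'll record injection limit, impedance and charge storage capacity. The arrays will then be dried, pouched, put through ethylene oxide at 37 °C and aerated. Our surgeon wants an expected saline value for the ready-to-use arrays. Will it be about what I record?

**Best answer**

Most people would ask about heat damage, but your cycle is no warmer than the rat. I'd look instead at the fact that your measurements finish before your manufacturing does. Any later treatment can alter a material, and being mild in one respect doesn't make it mild in all. When that happens, the records go on describing a device that you no longer have.

Here the later treatments are drying and gas exposure, and for this coating the direction of change is known from measurement, though on limited evidence: the injection limit falls, in both low- and high-swelling versions. The gas may react with amine groups in the hydrogel's linkers, but that hasn't been established. Your surgeon would be handed too generous a figure and could choose currents that over-polarise the sites.

So expect a lower limit than you first record, probably still well above bare platinum. There is no established correction factor, and an unchanged storage capacity is no reassurance, because it can initially hold steady while the limit drops.

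Fully rehydrate sterilised test arrays and pulse them exactly as before, for example with charge-balanced biphasic pulses of 100 microseconds per phase. Find the current at which the end-of-cathodic-phase voltage, less the access voltage, reaches −0.6 V against Ag/AgCl, and convert it to charge per phase per geometric area. Average the sites within each array, and give your surgeon those sterilised values as the pre-implant baseline.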